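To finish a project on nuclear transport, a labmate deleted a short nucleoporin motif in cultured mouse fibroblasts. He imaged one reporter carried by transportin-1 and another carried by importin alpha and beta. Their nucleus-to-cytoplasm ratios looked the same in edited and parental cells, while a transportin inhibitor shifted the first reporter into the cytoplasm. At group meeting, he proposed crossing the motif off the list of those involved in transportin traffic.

That decision is premature. Transportin shuttles repeatedly, and an ample pool might keep the reporter nuclear even if each round trip is impaired. The inhibitor confirms which carrier the reporter uses without revealing how much is spare.

He should make a graded transportin-1 knockdown and select a low level at which parental cells still concentrate the reporter normally. After confirming by immunoblot that edited cells have the same amount, he should measure both reporters in both lines, with and without knockdown. If the edited line falls behind only for transportin cargo under knockdown, the motif is required when that carrier is limiting. The reasoning comes from limited work on yeast peroxisomes, so his own titration must set the dose.

He should also stain for transportin in untreated cells. Accumulation at pores or in the nucleus would suggest impaired return, which depletion alone cannot distinguish from weaker entry. Until then, the motif stays on the list, with a note that no defect was detected at native carrier abundance.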